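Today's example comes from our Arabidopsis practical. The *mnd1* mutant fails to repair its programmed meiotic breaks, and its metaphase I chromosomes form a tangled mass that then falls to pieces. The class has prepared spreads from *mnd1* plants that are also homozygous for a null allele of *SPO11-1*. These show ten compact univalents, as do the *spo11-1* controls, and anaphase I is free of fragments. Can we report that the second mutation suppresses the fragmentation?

Begin by asking whether these cells make any breaks. SPO11-1 is required for the programmed cuts that start meiotic recombination, and our plants have none of it. The lesions that *mnd1* cannot mend therefore never appear.

Why ask? Suppose we had removed DMC1, which acts after cutting. Breaks would still form, and a broken chromatid could pass for a whole one, probably because cohesion keeps its pieces against its sister. We would then have to judge repair at anaphase II or later, once sisters part, and compare seed set with that of the *dmc1* single mutant.

On today's slides, cohesion has no such damage to conceal, so go ahead with ordinary first-division scoring. Count univalents, tangles and fragments in the double mutant, both singles and wild type. Divide fragmented cells by cells scored for each plant, and compare the genotypes. If five chromosomes do not go to each pole, that is simply univalents segregating at random.

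Yes, you can report suppression. Write that fragmentation in *mnd1* depends on SPO11-1, and that the double mutant escapes it by making no breaks.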